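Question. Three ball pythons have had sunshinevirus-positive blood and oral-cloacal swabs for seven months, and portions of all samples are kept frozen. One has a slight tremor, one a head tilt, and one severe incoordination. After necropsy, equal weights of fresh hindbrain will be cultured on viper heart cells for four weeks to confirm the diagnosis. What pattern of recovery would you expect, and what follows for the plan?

Model answer. It is tempting to predict that recovery will follow severity, but that uses accumulated injury as a gauge of living agent. The longer an infection lasts, the more opportunity the two have to diverge, as replication subsides locally or inflammation does harm of its own.

The nearest guide is the chronically infected carpet python, in which brain is regularly damaged yet unproductive in culture, perhaps because the damage is partly immune-mediated. I would suspect that all three brains will be negative, including the worst affected, casting needless doubt on correct diagnoses. The evidence is thin and comes from another host, so this needs checking.

In carpet pythons, it is swabs and liver or kidney that give isolates. For each ball python, I would culture the stored swab ranking highest by qPCR, clarified and passed through a 0.45 µm filter, with antibacterial and antifungal cover. Pooled liver and kidney would come next. A parallel brain culture would test the prediction, but if only two are affordable, they should go to the swab and the pool.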